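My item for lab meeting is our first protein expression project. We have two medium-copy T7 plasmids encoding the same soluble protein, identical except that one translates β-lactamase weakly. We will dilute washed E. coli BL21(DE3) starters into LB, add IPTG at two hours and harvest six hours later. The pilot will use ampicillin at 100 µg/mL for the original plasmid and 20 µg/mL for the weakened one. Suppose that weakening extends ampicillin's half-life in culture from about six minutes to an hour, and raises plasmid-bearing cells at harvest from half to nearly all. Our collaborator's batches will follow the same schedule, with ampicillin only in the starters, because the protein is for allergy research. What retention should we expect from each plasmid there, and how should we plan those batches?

The immediate expectation is that the weakened plasmid wins by keeping ampicillin around, so its advantage should disappear in antibiotic-free batches. That depends on when selection actually operates in the pilot.

With a six-minute half-life, 100 µg/mL falls to about 3 µg/mL in half an hour, roughly the inhibitory threshold generally seen for susceptible E. coli. The original culture is therefore already unselected for almost the whole run. With a one-hour half-life, 20 µg/mL falls to 5 at induction, 2.5 an hour later and below 0.1 at harvest. Constant half-lives are an approximation, but the weakened culture also appears to spend about five of its six induced hours without effective selection. Those are the hours when T7 expression most favours plasmid-free cells, and retention nevertheless stays nearly complete.

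Continuous killing through production thus cannot readily explain the benefit. Lower β-lactamase burden could contribute, and that would carry over to the collaborator. A cleaner starter could also contribute, because slower ampicillin destruction leaves plasmid-free cells less time to accumulate before dilution. That would carry over too, since the starters remain selected. Enzyme transferred in spent medium is an unlikely explanation because the cells are washed.

The explanation that would not transfer is killing of plasmid-free cells during the first two or three hours of the main culture. This remains a real risk, since a small minority at induction can expand greatly once producers slow down. However, a medium-copy plasmid should rarely be lost over a few uninduced generations, so a well-selected starter should leave little for that early ampicillin to remove.

The best prediction is about half retention for the original plasmid, perhaps somewhat less, and high retention, probably close to the pilot value, for the weakened one. Confidence is fairly good for the former and moderate for the latter. The batches should use the weakened plasmid, with selected, washed starters and the existing schedule. Before handover, the pilot should include that exact antibiotic-free condition, with harvest retention scored by plating without selection and patching onto 20 µg/mL ampicillin.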